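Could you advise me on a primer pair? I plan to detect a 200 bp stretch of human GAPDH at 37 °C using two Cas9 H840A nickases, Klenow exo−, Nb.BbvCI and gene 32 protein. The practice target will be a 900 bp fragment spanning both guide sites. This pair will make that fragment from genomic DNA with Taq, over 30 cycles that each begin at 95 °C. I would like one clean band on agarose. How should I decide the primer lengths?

The usual approach is to choose length by the melting temperature (Tm) of the whole target-binding sequence, and its flaw appears when primers must start from a flap exposed by Cas9. In that 37 °C reaction, the 3′ overhang reaching past the flap needs its own predicted Tm above 50 °C. A weak or absent overhang gives no exponential amplification, however good the overall figure looks.

Your pair, though, will work in ordinary PCR. Each 95 °C step separates the strands and exposes the entire binding site, so there is no flap or overhang to score. The whole-sequence Tm is the right measure.

Pick sites about 900 bp apart that enclose both guide targets and their PAMs. Make each primer roughly 18–25 bases long, aiming for Tm values near 60 °C and within a few degrees of each other. Screen for hairpins, dimers and other genomic matches, especially GAPDH pseudogenes. Then order the pair and start with annealing about 5 °C below the lower Tm.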